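Dear student,

Cell biologists use mTOR inhibitors to imitate starvation. In HeLa cells, though, starvation brings the AP-5 protein complex to lysosomes, and the drugs drive it away. Both silence the mTOR kinase, but only starvation dislodges it. The drugged kinase possibly blocks the anchors on which AP-5 depends.

Geneticists make a similar substitution when they let a recessive point mutant stand for a knockout. If the mutant is a regulator frozen in its repressive form, it actively holds genes down, and knocking it down lets their expression recover. Each shortcut overlooks what a protein can do after it has been put out of action.

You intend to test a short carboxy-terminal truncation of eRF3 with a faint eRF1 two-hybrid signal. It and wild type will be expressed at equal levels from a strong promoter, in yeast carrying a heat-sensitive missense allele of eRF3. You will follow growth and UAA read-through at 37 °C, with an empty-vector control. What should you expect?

Heat is your imitation of a knockout, and it may leave the protein in place. Where the silenced kinase sits on lysosomes and the frozen regulator on its genes, the old eRF3 could sit on eRF1. Your truncation would be poorly equipped to dislodge it. I would therefore not be surprised by slow growth and high read-through, even from a protein that could manage alone. Agreement between the readouts would prove little, since they share the competitor, and a faint two-hybrid signal is compatible with good function.

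I can't promise that outcome. The competition is an inference, other laboratories see differing effects, and in proteins that join into dimers or larger assemblies, the resident can disguise a real defect.

Borrow the geneticists' test, then, whether growth is poor or good. Move the same constructs into a strain with doxycycline-repressible eRF3, and use a blot that distinguishes the two proteins to show that the resident has gone. Repeat both measurements at 37 °C, adding a partly defective normal binder if you have one. Improvement of the truncation alone would suggest competition. Judge its function by what it does in those depleted cells.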